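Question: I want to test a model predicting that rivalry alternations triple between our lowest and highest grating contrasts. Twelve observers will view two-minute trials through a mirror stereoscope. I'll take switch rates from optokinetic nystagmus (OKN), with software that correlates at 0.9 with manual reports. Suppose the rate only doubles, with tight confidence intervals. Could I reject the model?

Best answer: You would be testing a numerical prediction on a scale that nobody has checked. Correlation is blind to both offset and gain. Spurious counts matter most where events are rare, and missed ones cost most where they are common, so ratios can shrink while confidence intervals stay tight.

Your low-contrast rate could therefore read high and your high-contrast rate low. For illustration, catching 70% of switches and adding three false ones per minute turns 5 and 15 into 6.5 and 13.5. You would discard a correct model.

OKN rates tend to be compressed like this even at a correlation of 0.9, although the evidence is thin and that explanation is only plausible. Before rejecting anything, record reported rivalry and physical replay at each contrast, spanning slow and fast rates. Fit measured rate = h × reference rate + f, and don't presume that only brief percepts get missed. Contrast may change the quality of the eye signal, so compare the fits, and if they differ, apply (measured rate − f)/h separately. Bootstrap observers through calibration and comparison, report both ratios, and ask whether the corrected interval excludes three.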